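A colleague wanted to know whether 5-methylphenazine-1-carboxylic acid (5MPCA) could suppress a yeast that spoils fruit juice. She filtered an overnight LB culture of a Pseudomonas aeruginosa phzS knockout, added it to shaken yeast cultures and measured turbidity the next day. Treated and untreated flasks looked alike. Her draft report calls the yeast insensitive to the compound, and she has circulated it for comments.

Most people would reach for that knockout first, since it blocks the step that turns 5MPCA into pyocyanin. Yet its overnight broth may hold hardly any of the intermediate, so the yeast may never have been exposed. Labs disagree on this point, and she should examine her own material by positive-mode LC-MS for m/z 239.0815.

A better source is Escherichia coli K-12 with constitutive, plasmid-borne phzA-G, phzM and a mostly intact phzS carrying a frameshift at nucleotide 998. She should culture it overnight in shaken LB at 30 °C, retaining the antibiotic to preserve yield if the yeast tolerates it. After centrifuging, filtering and verifying 5MPCA, she should run an aerated twofold series from full strength. Empty-vector, phzA-G-only and intact-pathway filtrates need identical handling.

Adding 5 mM dithiothreitol at the last moment strengthens antibacterial activity, but neither that benefit nor the dose is established for fungi. She should therefore titrate it with and without filtrate. Any inhibition should be credited to the mixture of 5MPCA and its red derivatives, called pyorubin.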